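When does a dependable rule stop being dependable?

Biochemists know that TEV protease accepts methionine in place of glycine just after its cutting site. But that knowledge comes from test tubes. In a cell, with a folded domain next to the site, the swap can almost stop cleavage, probably because the domain already obstructs the enzyme.

Mouse geneticists know what counts as a small dose of viral vector. But their scale comes from trying to reach many cells. Used to seed a few vascular lesions in newborn brains, such a dose produces dozens. Both rules silently assume the circumstances that produced them.

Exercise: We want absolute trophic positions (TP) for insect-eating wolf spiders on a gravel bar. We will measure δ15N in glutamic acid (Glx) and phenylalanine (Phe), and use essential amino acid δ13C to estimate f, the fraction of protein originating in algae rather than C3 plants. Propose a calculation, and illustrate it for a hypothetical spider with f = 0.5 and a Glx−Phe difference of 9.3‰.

Solution: Converting a difference into a count of steps requires a step size, and the customary 7.6‰ comes from other consumers. They correspond to the test tube and to routine gene delivery, while the spider is the new setting. If it adds less than they do, we will undercount. Analogy cannot say whether it does; that takes feeding measurements.

Those measurements are few, but indicate that spiders add only about 1.9‰. Remove that amount, convert the remainder at the ordinary rate, and count the spider's step by starting from 2:

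TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89)/7.64

The producer baseline is β = 3.4f − 8.4(1 − f), here −2.5‰. The standard equation would give 1 + 11.8/7.64 = 2.54, about 0.75 too low. Report instead 2 + (11.8 − 1.89)/7.64, or about 3.3.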